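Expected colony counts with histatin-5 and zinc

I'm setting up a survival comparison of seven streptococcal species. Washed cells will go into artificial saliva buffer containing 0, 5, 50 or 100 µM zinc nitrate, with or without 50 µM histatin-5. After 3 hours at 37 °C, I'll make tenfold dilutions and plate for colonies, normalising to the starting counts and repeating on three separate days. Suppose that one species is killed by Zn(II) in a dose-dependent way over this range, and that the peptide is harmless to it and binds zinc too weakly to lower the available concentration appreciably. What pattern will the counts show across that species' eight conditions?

A colony records one unit, whether a single cell or a chain, that survives the incubation and then grows on agar. Your counts can therefore fall through death or through clumping. Histatin-5 is cationic and could in principle aggregate cells, but it would have to bundle them about tenfold, and keep them together through mixing and dilution, to mimic a log of killing. Nothing here suggests that. Ordinary chaining is largely accounted for by normalising to the starting counts.

Could the nitrate be responsible for part of the response? Your highest dose supplies only 200 µM, which is below the levels often found in saliva and a tiny addition to the buffer's ionic strength. It would need substantial conversion to nitrite, together with acidic conditions, to become appreciably toxic. That is implausible for washed streptococci in buffer over three hours, so the choice of salt should not alter the pattern.

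Phosphate in the buffer may hold some zinc and make the available concentration lower than the nominal one. However, you have stipulated dose-dependent killing over this range, and the buffer is the same with and without peptide. If histatin-5 neither harms the cells nor appreciably removes available zinc, each pair experiences essentially the same exposure, which ends on dilution and plating.

You should see four matched pairs forming two overlapping, descending curves. The two zinc-free conditions will give the highest counts, near the starting value apart from any loss in buffer alone. Survival will then decline through 5, 50 and 100 µM zinc, although the drop at 5 µM may be small and the highest doses could reach your detection limit. At each dose, counts with and without histatin-5 should agree within plating error, with neither rescue nor extra killing.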